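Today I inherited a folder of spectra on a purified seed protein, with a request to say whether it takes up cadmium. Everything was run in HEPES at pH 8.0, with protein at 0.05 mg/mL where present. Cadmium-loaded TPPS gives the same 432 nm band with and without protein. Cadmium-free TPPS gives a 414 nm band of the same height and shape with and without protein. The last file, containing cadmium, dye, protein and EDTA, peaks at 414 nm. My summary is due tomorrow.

A hasty summary saying "this protein cannot bind cadmium" would overstate things, because the experiment only asks whether it can take the metal from this dye. Do the files answer even that narrower question?

They would not if the protein bound free TPPS and pushed its absorbance toward 432 nm. Released dye would then pass for the cadmium complex, and I would have to repeat the work in 0.1% SDS. However, the cadmium-free spectra match at the very protein concentration used in the test. This protein is not shifting the dye. The EDTA file agrees, since dye released in the protein's presence appears where it should.

So I will make the ordinary comparison against the protein-free blank, with no detergent rerun. Nothing is gained at 414 nm or lost at 432 nm, and I will write, "No cadmium removal from TPPS was detected under these conditions." I will add that weak, slow or scarce sites could escape detection, and that isothermal titration calorimetry is the next step if much depends on this negative.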